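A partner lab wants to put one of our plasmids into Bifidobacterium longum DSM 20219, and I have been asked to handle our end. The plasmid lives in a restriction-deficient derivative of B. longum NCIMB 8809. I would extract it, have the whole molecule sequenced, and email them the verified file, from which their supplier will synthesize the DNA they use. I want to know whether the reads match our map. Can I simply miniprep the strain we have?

A hasty verdict would wrongly reject this miniprep because of the strains involved. It is true that plasmid from this derivative transforms DSM 20219 worse than unmethylated E. coli DNA, so I would choose another source if these molecules were headed for a cuvette. But the partner lab receives only a file. Neither methyl groups nor contaminants from my tube can pass into DNA synthesized from it, and moving the plasmid to another host would gain them nothing. I will miniprep our existing strain, check the reads against the map and send the sequence.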